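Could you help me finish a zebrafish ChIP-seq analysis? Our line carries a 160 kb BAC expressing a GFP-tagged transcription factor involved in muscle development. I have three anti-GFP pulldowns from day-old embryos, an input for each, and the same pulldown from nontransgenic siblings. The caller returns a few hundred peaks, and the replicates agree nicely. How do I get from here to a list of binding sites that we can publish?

Most people would keep the reproducible peaks that survive both controls, but that can leave a crowd of false calls where your BAC came from. Reads from the entire clone map back to that locus. The siblings lack the extra copies, every tagged replicate shares them, and input subtraction leaves their background differences magnified. In a list as short as yours, such calls could make up a quarter or so.

Get the BAC's end coordinates and set aside every peak between them, including those over neighboring genes. Learn the factor's motif from what remains. Bring a peak back only if it has separate support, such as a strong match beside a clear summit, and check that random windows of equal width in the interval rarely match. Leave the others unresolved, even at the factor's own promoter.

Evidence for this filter is limited, and it can cost you real sites, so compare the interval with equally long flanks. If peak density and motif frequency are ordinary, a flag may do. Publish the coordinates and each decision.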